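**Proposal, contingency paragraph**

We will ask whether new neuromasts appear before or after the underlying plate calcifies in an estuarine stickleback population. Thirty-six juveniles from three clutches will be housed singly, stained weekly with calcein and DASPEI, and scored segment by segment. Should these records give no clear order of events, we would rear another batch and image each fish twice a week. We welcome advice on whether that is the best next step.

**Review**

The fallback assumes that looking at an individual more often leaves it equally easy to see. Where earlier labelling can compromise later labelling, a denser series may give worse information, and a structure that goes undetected is dated too late.

In this proposal, overlooked neuromasts would seem to trail their plates by longer than they do. Each plate's original neuromast also normally disappears from view, so a staining failure would look quite natural. Repeated DASPEI is reported to give just such unreliable labelling in sticklebacks, whereas weekly calcein works. The evidence is thin, the cause is unknown, and results elsewhere are mixed, but I would not double the exposures.

I would instead use two cohorts, preferably from the outset. Follow eight fish weekly with 0.2% calcein for 10 minutes and no DASPEI. Use their progress to time samples of the other 28, from hatchlings to fully plated fish. Each sampled fish gets calcein, then a single 15-minute bath in 0.025% DASPEI a day or two later, and leaves the study after imaging. Order these by plate count, and infer the sequence across fish. If individual neuromast histories are essential, first test the entire schedule against stage-matched siblings stained only once.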